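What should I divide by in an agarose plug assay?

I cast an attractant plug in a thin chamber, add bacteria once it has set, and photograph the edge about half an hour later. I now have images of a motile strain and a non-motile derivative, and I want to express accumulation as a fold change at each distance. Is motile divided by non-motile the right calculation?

That ratio can greatly exaggerate attraction. Expect non-motile cells to show an almost empty band beside the gel, then a plateau. Loading probably leaves a stagnant liquid layer that only swimmers cross quickly.

Use your motile strain around a buffer plug as the baseline, along with a swimming receptor mutant around attractant. Match imaging times, measure from the gel edge, scale each profile to its distant plateau, and divide test by control.

Evidence for the band is limited, so check your chamber by loading non-motile cells around a buffer plug. A loading gap should show immediately.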